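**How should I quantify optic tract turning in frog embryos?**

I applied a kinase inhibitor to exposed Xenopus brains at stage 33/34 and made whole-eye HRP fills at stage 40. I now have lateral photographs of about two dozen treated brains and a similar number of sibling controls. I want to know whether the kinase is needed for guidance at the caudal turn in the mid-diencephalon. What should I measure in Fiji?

Most people start with turn angle and tectal arrival, but both can stay normal when many axons stop at the turn and the remainder finish the journey.

Make your primary score the greatest tract width beyond the turn divided by the width at the turn. Measure blind, perpendicular to the tract, with landmarks fixed from controls. Include every good fill, even those reaching the tectum. Controls should be near 1. A lower ratio suggests partial stalling, provided endings cluster at the turn and the tract has not merely spread there.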